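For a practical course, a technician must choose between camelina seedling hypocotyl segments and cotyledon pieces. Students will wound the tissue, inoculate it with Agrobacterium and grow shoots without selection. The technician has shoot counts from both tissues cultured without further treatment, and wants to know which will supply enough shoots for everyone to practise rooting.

Write the mean shoots per starting explant as Y = b + wW + aA + cWA, where W and A equal one when deliberate wounding and inoculation are applied, and zero otherwise.

Untreated dishes measure b. Wounded dishes measure b + w, and inoculated dishes measure b + a. The students will get b + w + a + c, and c appears only when both steps are performed together.

This last term can dominate. In immature camelina embryos, a seems to be near zero, yet inoculation after pricking can lift yield to over twice that of pricking alone. Bacteria-free counts are therefore no ceiling. That stimulation is tentative, and in seedling tissue inoculation might instead be harmful, so no multiplier can be borrowed.

For each tissue, run all four conditions in at least three dishes apiece, with Timentin and no selective agent. Add wounded, mock-inoculated dishes to distinguish bacteria from handling. Estimate c as combined − wounded − inoculated + untreated. Choose the tissue by its combined yield, and divide the shoots the class needs by that yield to get the explant number.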